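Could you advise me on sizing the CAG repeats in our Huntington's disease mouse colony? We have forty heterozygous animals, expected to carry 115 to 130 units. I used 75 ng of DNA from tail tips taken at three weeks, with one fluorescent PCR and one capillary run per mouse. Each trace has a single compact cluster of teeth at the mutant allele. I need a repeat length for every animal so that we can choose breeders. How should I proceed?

These traces arise when many template molecules are copied and the polymerase occasionally slips, surrounding each starting length with a cluster of stutter teeth. In tissue with extensive somatic expansion, such as aged striatum, the templates are spread over many lengths. A minor peak there may rest on very few amplified molecules and can move between reactions, so listing such peaks requires independent PCRs for every animal.

Your DNA comes from three-week tails and gives one compact cluster. Nearly all the mutant templates have about the same length, so whichever ones amplify will give essentially the same answer. One reaction per mouse is appropriate.

Check that the size standard was called correctly, that the signal is on scale and that the no-template control is blank. Take the tallest tooth in each cluster and convert its size to repeat number using a control of known repeat length. Treat neighboring teeth as stutter, and allow about a repeat of uncertainty. Rerun any failed or ambiguous samples, enter the values as inherited lengths, and choose your breeders.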